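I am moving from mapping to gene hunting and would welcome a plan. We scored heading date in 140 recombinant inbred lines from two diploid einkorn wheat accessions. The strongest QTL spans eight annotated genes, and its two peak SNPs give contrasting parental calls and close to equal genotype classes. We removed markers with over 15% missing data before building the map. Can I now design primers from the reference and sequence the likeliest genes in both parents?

Yes, order the primers. Good segregation can mislead in allopolyploids such as bread wheat, where a probe may read another subgenome's copy and return an allele call for a segment that is gone. Your einkorn is diploid, so it has no homoeologue to supply that signal, and the contrasting calls can be read as ordinary alleles. Check that your primers are unique in the reference, amplify the exons and promoters from both accessions, and align the sequences. Prioritise variants likely to alter protein or expression, and check them in lines recombinant near the peak.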